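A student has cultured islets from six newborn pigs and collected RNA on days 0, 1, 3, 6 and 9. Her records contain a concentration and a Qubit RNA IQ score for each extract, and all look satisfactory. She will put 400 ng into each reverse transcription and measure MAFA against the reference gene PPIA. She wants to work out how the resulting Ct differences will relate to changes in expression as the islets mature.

Begin with what PCR counts. A transcript contributes only if it yields cDNA spanning the whole amplicon. If there were N copies and a fraction f remains usable, the threshold T is reached when

T = N × f × (1 + E)^Ct,

where E is fractional primer efficiency. A delay of d cycles therefore means (1 + E)^d times less usable template. At E = 1, three cycles means eightfold less, whether N or f fell. Normalizing to PPIA cancels f only if both transcripts suffer equally, which cannot be assumed.

Next, f changes with culture age. Fresh preparations carry acinar cells, the likely RNase source, and these largely disappear by day 3. Presume an electrophoretic RNA integrity number (RIN) around 2 to 3 on days 0 and 1. Improving integrity can then imitate maturation.

Neither existing measurement establishes f. Fragments still contribute to concentration, and IQ can stay high in badly degraded RNA, possibly because folded fragments still bind its dye. Electrophoresis shows fragment size directly, which leads to this procedure.

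1. Note acinar contamination at every harvest.
2. Run every extract on a Bioanalyzer or TapeStation before reverse transcription. Otherwise, look for sharp, unsmeared 28S and 18S bands on a denaturing gel.
3. Require adequate, similar RIN across days. Conventionally, 7 or more is good, 5 to 7 needs caution, and below 5 is poor.
4. Plot raw PPIA Ct against RIN at equal input, and check that the cutoff excludes samples with delayed amplification.
5. Exclude or recollect failures. If entire early days fail, begin around day 3, or use short amplicons and call those results exploratory.
6. Report RIN and exclusions by day.

The evidence against IQ is limited, and no conversion to RIN is established. Before using IQ alone, she should compare IQ, RIN and reference Ct on islet extracts ranging from intact to severely degraded.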